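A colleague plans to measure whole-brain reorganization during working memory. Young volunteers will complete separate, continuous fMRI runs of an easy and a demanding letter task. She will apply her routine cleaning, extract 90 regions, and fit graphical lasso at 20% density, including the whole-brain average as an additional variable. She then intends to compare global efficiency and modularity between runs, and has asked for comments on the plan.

The main change I recommend concerns the whole-brain average. In resting scans of young adults with 90 regions, including it as a variable leaves the correlations between global metrics and head motion intact. They are prominent at approximately 5–25% density, even following 24-term motion correction, and they weaken when the average is regressed out before fitting. Task runs may behave differently, but this is good reason to check. If volunteers shift about more in one run, that could resemble reorganization.

I would revise the plan as follows.

1. Clean both runs identically, removing linear and quadratic drift, signals from white matter and cerebrospinal fluid, and Friston's 24 motion regressors. A 0.01–0.1 Hz filter is workable at rest, so confirm that it suits the task timing.
2. Drop the additional variable. Within each run, regress each region on the mean of all 90 and save the residuals, keeping the unregressed series too.
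3. Estimate networks from both sets. Choose a penalty for each person and run to match densities at 2%, 4% and so on up to 50%.
4. At 20%, correlate each metric with mean framewise displacement across volunteers, separately by run. Also correlate the between-run change in each metric with the change in displacement.
5. Where the unregressed correlations are precisely estimated and close to zero, regression is unnecessary for motion control. Elsewhere, use it if it brings them down.
6. If dependence lingers, mean displacement and mean brain-wide connectivity are worth trying as group-level covariates. Their support comes from full-correlation graphs, and they are not known to spare real effects.

A drop in motion dependence would not certify the resulting networks. Her paper should show the load effect under both treatments, say how much dependence survives, and mention whether the hubs move. With the extra variable dropped and that comparison added, I would approve the plan.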